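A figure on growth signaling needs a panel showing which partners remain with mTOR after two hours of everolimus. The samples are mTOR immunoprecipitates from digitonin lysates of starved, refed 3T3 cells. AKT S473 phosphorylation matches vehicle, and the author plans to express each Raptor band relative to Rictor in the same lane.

Each band scales with captured mTOR multiplied by the partner retained per mTOR after extraction. If treatment multiplies Raptor retention by a and Rictor retention by b, the planned ratio changes by a/b. That equals a only when b is one.

Steady phospho-AKT cannot establish this, because phosphorylation does not measure survival through lysis. Brief everolimus can lower both factors, making a/b look deceptively flat.

Instead, obtain a and b separately by dividing each partner/mTOR ratio by its vehicle value. Expect both below one, but confirm in replicate cultures, since the supporting evidence covers few conditions.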